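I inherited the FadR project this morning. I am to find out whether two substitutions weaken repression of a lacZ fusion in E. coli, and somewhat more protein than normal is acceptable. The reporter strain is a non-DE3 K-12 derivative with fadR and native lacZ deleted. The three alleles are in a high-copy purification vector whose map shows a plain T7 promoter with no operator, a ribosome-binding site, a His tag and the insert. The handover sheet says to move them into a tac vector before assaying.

High-copy plasmids with a T7lac promoter can give IPTG-dependent expression, even above native levels, in cells that have no T7 polymerase. With one of those, subcloning at once could waste a week, and I would first try low-micromolar IPTG and blot the cells. That behavior is not widely established, but it is cheap to check.

Does it apply to me? IPTG works by releasing LacI from a lac operator, and my map shows a plain T7 promoter with no operator. Nor does the host have an inducible T7 polymerase gene. I might get some background protein, but IPTG has nothing to act on that would adjust it. I need adjustment to compare the alleles fairly, so the handover sheet is right and I will subclone.

1. I will move all three inserts into a tac vector carrying lacIq, keeping the tag and ribosome-binding site identical, and sequence them.
2. I will transform the reporter strain with each new plasmid and with the empty backbone.
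3. I will grow them across an IPTG series from zero to 1 mM, with several points at the low end because tac is strong.
4. At OD600 0.6, I will harvest and immunoblot, normalizing to total protein. If I can get an antibody against FadR itself, the parent strain will show me the native amount.
5. I will select a dose for each allele that gives matching bands. Otherwise a poorly expressed mutant could pass for a poor repressor. Any that I cannot match will be compared only with a protein of similar abundance.
6. I will measure β-galactosidase at those doses, running the empty backbone at each. That will be my FadR-free reference, since tac leaks without inducer.

I am allowing about a week for the constructs and ordering primers today.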